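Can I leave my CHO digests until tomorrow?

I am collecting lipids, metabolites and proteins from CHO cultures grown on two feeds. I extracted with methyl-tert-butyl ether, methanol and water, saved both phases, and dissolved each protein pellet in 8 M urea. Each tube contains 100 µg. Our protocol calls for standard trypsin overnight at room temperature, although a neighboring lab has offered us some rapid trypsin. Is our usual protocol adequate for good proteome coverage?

Yes, go ahead with the overnight digest. It becomes a poor choice when butanol/acetonitrile has left protein aggregated on silica beads and you digest it there at room temperature. In that setting, heat-stable rapid trypsin at 60 °C for 40–60 minutes can find about a quarter more proteins, even though the overnight digest shows fewer missed cleavages.

Your pellets are dissolved in 8 M urea, so the protein is already unfolded and in solution. Standard trypsin works well on that material, and you can expect depth at least comparable to an on-bead preparation.

Reduce and alkylate as usual, then dilute eightfold with digestion buffer to bring the urea to 1 M, since concentrated urea impairs trypsin. Add 2 µg of enzyme per tube, which is 1:50, and leave it for about 14 hours at 23 °C. Acidify and desalt in the morning. Avoid heating these tubes to 60 °C, because hot urea promotes carbamylation. Review identifications, coverage and replicate agreement as you normally would, then compare your feeds.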